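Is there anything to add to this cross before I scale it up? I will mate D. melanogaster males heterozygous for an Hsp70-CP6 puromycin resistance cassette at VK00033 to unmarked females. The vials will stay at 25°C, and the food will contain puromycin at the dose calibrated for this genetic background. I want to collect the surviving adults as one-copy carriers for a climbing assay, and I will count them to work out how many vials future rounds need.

Your plan is fine as written. The question to ask with any Hsp70-driven marker is whether the promoter's basal activity gives enough resistance. Sometimes it doesn't. Homozygous hph flies at VK00033 need heat shock during development for hygromycin selection, and blasticidin resistance at one TM6B insertion is complete only with heat. That is why a new site or construct deserves a heated and unheated comparison.

You are using puromycin at VK00033, where a single copy protects carriers at 25°C with no induction. You also have a dose calibrated in your own background, which takes care of the variation in drug sensitivity between strains. A water bath would add handling and the risk of killing parents, and you have no need for it.

Set up the crosses on your puromycin food, remove the parents after about a week, and let the progeny develop at 25°C. About half will inherit the cassette, so allow for roughly half the usual yield when deciding how many vials to start. Collect the survivors and go ahead with the climbing assay.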